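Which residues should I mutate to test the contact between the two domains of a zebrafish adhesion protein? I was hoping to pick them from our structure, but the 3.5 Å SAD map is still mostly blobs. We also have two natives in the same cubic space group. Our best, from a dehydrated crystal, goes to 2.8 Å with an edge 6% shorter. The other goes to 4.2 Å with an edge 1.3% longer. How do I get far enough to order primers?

The usual first move is cross-crystal averaging with the 2.8 Å set, but that much shrinkage can shift the domains. A single operator would then smear the very interface you need.

Average with the 4.2 Å set first, because its molecule is more likely to match. Density-modify the SAD map and draw a mask around tentative helices. Index both sets consistently, give DMMULTI the partner's amplitudes and sigmas, and refine from the same molecular orientation and position relative to the symmetry axes. You may then recognise the folds, but you are unlikely to see side chains, so hold off on primers.

Next, cut out the improved density for each domain and run separate molecular-replacement searches against the 2.8 Å data. Check that the solutions adjoin, and calculate phases from both. If both domains are interpretable, build them and confirm with Rfree.

Choose residues from that model, favouring contacts also plausible in the undried arrangement. Support for this sequence is limited, so compare the two arrangements to see whether drying changed yours.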